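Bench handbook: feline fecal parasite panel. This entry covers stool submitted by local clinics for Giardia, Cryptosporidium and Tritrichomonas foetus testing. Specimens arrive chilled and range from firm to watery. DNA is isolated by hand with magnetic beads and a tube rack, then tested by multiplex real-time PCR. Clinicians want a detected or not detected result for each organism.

Direct extraction can leave inhibitors that hide infections, whatever the stool's consistency.

1. In a hood, vigorously mix 100 mg of feces with 1 mL of 2:1 chloroform:methanol in a resistant tube. Lipids dissolve, while DNA largely does not.
2. Centrifuge for 5 minutes at 2,000 rpm. Discard liquids as halogenated waste, keeping all solids because they hold the DNA.
3. Dry at 40°C until solvent-free, then extract.
4. Compare washed and unwashed positives first, because manual extraction is unvalidated.
5. Since inhibition can persist, dilute or repurify extracts that delay spiked DNA more than one cycle relative to water.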